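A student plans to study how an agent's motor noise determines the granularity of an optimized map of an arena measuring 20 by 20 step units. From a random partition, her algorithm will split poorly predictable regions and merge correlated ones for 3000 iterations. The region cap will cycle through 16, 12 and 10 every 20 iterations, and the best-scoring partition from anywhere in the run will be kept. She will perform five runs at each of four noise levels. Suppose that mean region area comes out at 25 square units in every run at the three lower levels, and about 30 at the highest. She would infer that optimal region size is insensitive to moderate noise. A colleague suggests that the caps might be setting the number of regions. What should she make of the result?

She should not conclude that optimal region size is insensitive to moderate noise. Her colleague is right, because the value at the three lower levels is exactly the one imposed by her largest cap.

The arena covers 20 × 20 = 400 square units. Since the regions fill it, their mean area is simply 400 divided by their number. An area of 25 means 16 regions, the most the algorithm is ever allowed. Cycling the cap down to 12 and 10 does not remove this limit, because she keeps the best partition from anywhere in the run. If finer maps score better, the winner will always come from a phase when the cap is 16.

All 15 runs at the lower noise levels have therefore finished against the boundary of the search. Their perfect agreement is what a binding limit produces. The unconstrained optima could be, for example, 60, 35 and 20 regions, a strong dependence on noise, and she would still record 25 square units every time. They could also all lie near 16, but these data cannot distinguish the two possibilities.

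The highest noise level is more informative. A mean area of about 30 corresponds to roughly 13 or 14 regions, which is below the top cap. This suggests that enough noise favours coarser maps, as expected when movements become too uncertain to predict fine transitions. Even that value is provisional, since repeated forced merging to 12 and 10 may limit how far the map recovers between cycles.

She should rerun with much higher caps, raising them until the selected region count lies well below the limit and stops changing, and then compare noise levels. For now, she can say only that the best maps used all 16 permitted regions at the three lower levels and fewer at the highest.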